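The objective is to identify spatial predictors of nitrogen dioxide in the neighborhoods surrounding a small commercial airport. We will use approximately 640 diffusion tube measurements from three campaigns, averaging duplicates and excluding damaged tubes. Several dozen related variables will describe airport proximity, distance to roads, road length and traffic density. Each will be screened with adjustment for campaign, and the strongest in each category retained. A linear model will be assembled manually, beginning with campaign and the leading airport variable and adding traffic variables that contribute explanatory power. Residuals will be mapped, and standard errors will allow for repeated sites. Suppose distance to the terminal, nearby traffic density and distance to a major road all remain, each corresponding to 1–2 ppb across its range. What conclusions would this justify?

Because the predictors are correlated and the airport variable enters first, we considered whether the model could simply reflect our selection order. Order affects which of several similar variables is kept and how much explained variance each appears to add. It does not affect the coefficients of a given final model, where each term is adjusted for all the others. For terminal distance to be merely a proxy for the measured traffic, it should lose its effect once the strongest traffic variables enter, and in this result it persists alongside two of them. Another order might substitute a closely related road measure, but is unlikely to change the overall picture. We will therefore treat each term as representing its category, and regard the p-values as somewhat optimistic after screening.

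Campaign adjustment accounts for area-wide differences between sampling periods, and the standard errors account for repeated sites. Effects of 1–2 ppb are smaller than some individual tube errors, but can be estimated from about 640 measurements. Terminal distance captures aircraft, ground equipment and passenger vehicles together, so it will not apportion emissions among them.

Provided the signs are as expected and the residual map shows no strong pattern, we will conclude that nitrogen dioxide is modestly higher nearer the terminal, nearer major roads and where traffic is denser. Airport proximity and local traffic would each be independent spatial predictors, with each retained variable corresponding to about 1–2 ppb across the study area.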